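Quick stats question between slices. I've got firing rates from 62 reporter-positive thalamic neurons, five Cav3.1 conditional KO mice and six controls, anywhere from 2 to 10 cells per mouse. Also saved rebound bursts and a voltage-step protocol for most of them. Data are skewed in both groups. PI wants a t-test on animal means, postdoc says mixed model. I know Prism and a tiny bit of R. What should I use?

I'd use a mixed model on log firing rate, with genotype as a fixed effect and mouse as a random effect. It handles your unequal cell counts without treating cells from one mouse as independent. Your PI's test is also valid, and with 11 mice they will usually agree.

In Prism, take logs and run a nested t test with one subcolumn per mouse, which fits this model. In R, use one row per cell and unique mouse IDs:

`library(lmerTest)`
`fit <- lmer(log(rate) ~ genotype + (1|mouse), data = d)`
`summary(fit)`

Check that the residuals look roughly symmetric, then exponentiate the genotype estimate and its confidence limits to report a fold change.

- If some cells are silent, logs won't work. Use a negative binomial mixed model on spike counts (glmmTMB), with log recording duration as an offset.
- If you get a singular fit, the between-mouse variance was estimated as zero. Welch's t-test on each mouse's mean log rate is a good fallback.
- For rebound bursts, analyze presence or absence with a binomial mixed model, or compare proportions per mouse if knockouts never burst.
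- For voltage steps, take one measure per cell, such as peak T-current density, and use the nested test. Reporter-positive cells can escape deletion and dilute an effect, so if some knockout cells have control-sized T-currents, add a secondary analysis of firing rate with those cells as a separate group.

Choose your primary test before seeing the p-values, and plot the cells with mouse means overlaid.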